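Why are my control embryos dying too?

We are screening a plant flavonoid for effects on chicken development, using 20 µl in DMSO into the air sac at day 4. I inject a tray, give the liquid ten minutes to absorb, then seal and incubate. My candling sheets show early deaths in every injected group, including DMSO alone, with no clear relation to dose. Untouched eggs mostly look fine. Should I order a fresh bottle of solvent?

Best answer: Losses like these can arise when eggs stand blunt end up after receiving DMSO. An early embryo floats to the top, which in a standing egg is just below the air sac, and it probably gets a concentrated exposure there. A few minutes is reportedly enough to increase deaths. Your absorption period applies to every injected group, and the earliest eggs also wait while you finish the tray.

Before replacing the bottle, drop that pause and stop sealing in batches. Keep hot wax and a rack for sideways eggs beside you. Dose a single egg, close the hole and tip it horizontal at once, then move on. Leave the eggs lying that way during incubation.

This explanation comes from lab experience and has not been rigorously tested. Try the new routine with solvent alone, include untouched eggs and candle both sets. With good handling, expect to lose around one in ten or fewer by day 18. If losses stay high despite prompt placement, check whether your tip is piercing the inner membrane, and then reduce the volume.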